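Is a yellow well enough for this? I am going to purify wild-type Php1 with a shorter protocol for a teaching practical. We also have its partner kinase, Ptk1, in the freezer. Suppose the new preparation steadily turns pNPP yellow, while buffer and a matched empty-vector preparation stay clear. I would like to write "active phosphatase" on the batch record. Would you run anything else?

Turnover of an artificial substrate is sufficient evidence that an enzyme is active. The trouble comes with the opposite claim, because a mutant can leave pNPP untouched and still dephosphorylate its natural target, as Php1 H64A does with Ptk1 in vitro. That is why a proposed dead control needs testing on the kinase.

You are claiming activity from a positive reading, and your blanks account for background. Leave the Ptk1 in the freezer and, if the well turns yellow as described, record the batch as active.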